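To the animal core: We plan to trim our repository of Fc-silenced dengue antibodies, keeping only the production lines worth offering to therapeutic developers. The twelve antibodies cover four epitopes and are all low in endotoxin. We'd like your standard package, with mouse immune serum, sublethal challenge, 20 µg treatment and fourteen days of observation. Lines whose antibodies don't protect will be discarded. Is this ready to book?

Thanks for the details. You would be making an irreversible decision about human use from a test in which one active component comes from another species. A screen like that selects for whatever defeats the stand-in, and can reject things that would cope with the original.

In our package, that component is the enhancing serum. Protection probably depends partly on outcompeting its antibodies, and mice raise a different mixture from people. Some antibodies that fail against mouse serum protect against human serum, so you might destroy lines that developers would want. The evidence is slim, and human serum may simply be easier to beat, but it is the more relevant test.

Please hold the booking until you can send sera from at least two donors recovered from primary dengue, of serotypes other than our challenge. We'll find each serum's peak enhancing dilution on K562 cells and test your antibodies against it, in twofold steps from 2,000 ng/mL. With four epitopes involved, that should forecast protection better than neutralization or avidity. We'll then pilot each serum in mice, so allow for around 200 µL per animal. All twelve antibodies will be run against each donor, with nonbinding, known protective and nonimmune-serum controls. Discard a line only on those human-serum survival results.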